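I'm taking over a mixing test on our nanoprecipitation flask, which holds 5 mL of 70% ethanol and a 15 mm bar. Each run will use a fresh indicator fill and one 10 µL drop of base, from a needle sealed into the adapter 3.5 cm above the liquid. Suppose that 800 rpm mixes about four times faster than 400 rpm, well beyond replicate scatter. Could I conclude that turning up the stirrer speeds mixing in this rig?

A fourfold gain from twice the speed makes me wonder whether the drop's delivery is contributing. In small, briskly stirred volumes, a few centimetres of fall can shorten mixing five- to eightfold, probably by driving the feed beneath the surface. A needle that sat higher in the faster runs could pass that gain off as an effect of stirring.

That requires the fall to differ between runs, however. Mine is set by a sealed needle and an identical fill, and any change in the vortex is itself a result of the stirring. Nor is the supposed gain suspicious, since three- to fivefold is normal for this doubling in such a flask.

I'll run the comparison as written. If it comes out that way, I'll credit the stirrer and report the improvement for this rig.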